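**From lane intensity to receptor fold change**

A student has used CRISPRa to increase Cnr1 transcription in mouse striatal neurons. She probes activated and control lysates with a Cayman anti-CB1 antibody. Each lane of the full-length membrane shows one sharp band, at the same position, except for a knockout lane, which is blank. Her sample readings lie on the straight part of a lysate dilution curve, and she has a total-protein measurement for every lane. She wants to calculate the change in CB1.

In the linear range, the background-subtracted signal is S = kLc, where L is the amount loaded, c is the abundance of the detected protein and k is a detection constant. Dividing by L corrects for loading, and dividing by the control value cancels k.

Now suppose that a signal combines two bands. One supplies a fraction f of the control signal and rises F-fold, while the other stays fixed. Their sum changes by fF + (1 − f) = 1 + f(F − 1), which is less than F.

This matters with the Immunogenes anti-CB1 antibody. After Cnr1 activation, its faint ~45 kDa band can climb two- to fivefold while its dominant ~33 kDa band holds steady, despite knockout validation. That pattern varies among labs, so anyone using that reagent should check it in a pilot.

The student's blot, however, has a single specific, unsaturated band. There is no second band to select wrongly or add in, so the ordinary calculation applies:

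**Fold change = (S/L) ÷ mean control (S/L).**

She should compute this for each culture and report the mean and spread.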